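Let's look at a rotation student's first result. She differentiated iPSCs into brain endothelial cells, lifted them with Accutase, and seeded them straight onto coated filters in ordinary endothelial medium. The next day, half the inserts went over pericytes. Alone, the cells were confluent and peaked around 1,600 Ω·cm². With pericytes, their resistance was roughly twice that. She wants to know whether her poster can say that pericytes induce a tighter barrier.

Most of us would compare those peaks and say yes, but her control may be weakened. Replating stresses even fresh cells, and without ROCK inhibitor they can lose half their resistance while remaining confluent. Pericytes restore that loss, which looks like induction. She should seed every insert with 10 µM Y-27632, remove it at 24 hours, and only then introduce pericytes. The evidence is narrow, so she should run both groups without inhibitor too. If pericytes help only untreated cells, lifting them to about the treated monoculture's level, her poster should say rescue.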